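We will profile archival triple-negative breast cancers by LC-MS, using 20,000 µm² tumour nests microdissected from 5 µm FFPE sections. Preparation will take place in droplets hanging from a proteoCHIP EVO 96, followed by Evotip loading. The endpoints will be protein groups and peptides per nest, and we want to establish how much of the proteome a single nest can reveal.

Endpoints will be measured in 25 mM triethylammonium bicarbonate, with no dodecyl maltoside (DDM) at any step. Including this standard anti-adsorption detergent would understate attainable depth, because identifications in this preparation decline as it is added, even at 0.02%.

As laboratories differ on this result, an opening batch will contain six matched nests without DDM and six with 0.02%. Each arm will receive its own database search. The main cohort will proceed DDM-free unless the detergent improves the endpoints by more than the variation within arms.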